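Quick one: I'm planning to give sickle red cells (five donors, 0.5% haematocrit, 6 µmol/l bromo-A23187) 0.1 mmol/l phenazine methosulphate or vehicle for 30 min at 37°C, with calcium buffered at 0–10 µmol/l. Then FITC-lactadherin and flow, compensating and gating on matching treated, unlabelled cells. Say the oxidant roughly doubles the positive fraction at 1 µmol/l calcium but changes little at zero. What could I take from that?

Lactadherin binds exposed phosphatidylserine without needing calcium, so your zero-calcium tubes are a meaningful comparison. One concern is that phenazine methosulphate oxidises haemoglobin and can raise autofluorescence in the FITC channel. To double the positive fraction, that would have to push many negative cells across the gate. Your matching treated, unlabelled cells set the gate against that very background, and an optical artefact of the oxidant should also appear at zero calcium, where you see little change. It is therefore an unlikely explanation.

Another possibility is that oxidant plus calcium makes cells leaky, letting lactadherin reach the inner leaflet. Ghosts would have to make up much of the added positive population, which is unlikely after this short exposure and should show as altered scatter and haemoglobin in the supernatant.

You could reasonably conclude that the oxidant enhances calcium-dependent phosphatidylserine exposure in these sickle cells, while doing little alone over 30 minutes. Because the ionophore largely clamps intracellular calcium, this points to a greater response to a given calcium level, rather than more calcium entry. Your full curve will distinguish increased calcium sensitivity, seen as a leftward shift, from a larger responsive population, seen as a higher plateau. The result would not identify the oxidised target, separate scramblase stimulation from any contribution of flippase inhibition, or show that the effect is specific to sickle cells.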